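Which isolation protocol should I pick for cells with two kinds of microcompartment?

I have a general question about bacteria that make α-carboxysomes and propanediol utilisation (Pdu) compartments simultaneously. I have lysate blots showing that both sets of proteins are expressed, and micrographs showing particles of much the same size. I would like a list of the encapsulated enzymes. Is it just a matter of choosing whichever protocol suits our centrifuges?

Most people would do one isolation and treat it as a sample of every compartment, but the isolation itself chooses what you see. A carboxysome prep can contain Rubisco and no measurable diol dehydratase, while a Pdu prep from identical cells gives the opposite answer.

Instead, make two cell pellets from one culture and follow both standard protocols as written:

- The carboxysome pellet gets sonication with CelLytic B, clarification, a 47,000 × g spin and a 10–50% sucrose gradient.
- The Pdu pellet gets gentle B-PER II/lysozyme lysis in salty propanediol buffer, clarification, a 20,000 × g spin and a wash.

Then run both enzyme assays on each. Don't improvise a hybrid, because we don't know which steps discriminate.

Probe for both shell families too, remembering that shells mix while cargoes stay largely apart. Check integrity by electron microscopy, search lysates and leftovers for anything missing, and assess shared cargo by two-colour imaging in cells.

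The evidence extends to just this pair in one host. Single-operon controls, each prepared both ways, will show whether yours behaves similarly.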